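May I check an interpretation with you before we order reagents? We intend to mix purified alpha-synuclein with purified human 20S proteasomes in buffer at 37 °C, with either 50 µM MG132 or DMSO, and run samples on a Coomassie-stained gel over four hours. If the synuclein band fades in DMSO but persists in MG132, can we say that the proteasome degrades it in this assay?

Yes, you can. MG132 results need extra care when living cells are still producing the substrate. In chicken LMH cells, for example, a day at your concentration depresses the mRNA of a CMV-driven serum amyloid A transgene, and the protein falls with it. Your tubes hold only purified components, with no transcription or translation. All the synuclein is there from the start, so the drug has no supply to alter.

Go ahead with the standard assay.

1. Preincubate the proteasomes with MG132 or an equal volume of DMSO for about 15 minutes.
2. Start both reactions with the same amount of synuclein, and include a tube without proteasomes to show that the substrate is stable by itself.
3. Remove equal aliquots at 0, 1, 2 and 4 hours, and stop them by heating in SDS sample buffer.
4. Express each full-length band as a fraction of its starting intensity.

If the loss requires proteasomes and MG132 blocks it, report that the 20S proteasome degrades alpha-synuclein in vitro.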